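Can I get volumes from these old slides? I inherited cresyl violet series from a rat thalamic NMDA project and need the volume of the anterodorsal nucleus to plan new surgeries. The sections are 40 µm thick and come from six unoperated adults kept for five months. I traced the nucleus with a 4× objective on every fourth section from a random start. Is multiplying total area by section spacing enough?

Yes. Multiply the summed area by 0.16 mm, and add sections if the Gundersen-Jensen coefficient of error exceeds 7%, as it may for such a small nucleus.

Cresyl violet causes trouble when the outline is a border of neuronal death. Glia accumulate after NMDA and take up the dye, so low-power tracing finds roughly half the lesion, and less after long survival. That calls for NeuN. Your rats were unoperated, so there is no lesion for glia to disguise. You are tracing a normal, darkly staining nucleus, and cresyl violet suits that job. Report the result as volume in processed tissue, without restaining or doubling it.

Your future lesioned rats are where NeuN will matter. You can also screen those with T2 imaging at 7 T one hour after infusion, when the bright region is largest and vehicle shows almost nothing. It distinguishes successes from failures but exaggerates size about fivefold. Labs report mixed results, so check both techniques in a pilot then. For these slides, carry on.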